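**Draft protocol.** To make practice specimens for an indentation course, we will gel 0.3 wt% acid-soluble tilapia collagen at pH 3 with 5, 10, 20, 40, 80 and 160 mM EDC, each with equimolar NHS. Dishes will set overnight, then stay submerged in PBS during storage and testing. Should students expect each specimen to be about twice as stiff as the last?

**Comments.** Drying, the usual enemy of soft specimens, is excluded by keeping them submerged.

The draft does assume proportionality across a very wide span of doses. Materials often respond regularly only within a window, which may depend on the accompanying ingredients. Here equimolar NHS makes stiffness nonlinear in EDC, for unexplained reasons. Even at a better ratio, 10 mM gives no stable gel, and stiffness levels off near 1,650 Pa by 150 mM. Students would blame their technique for missing doublings that were never there. Revise as follows:

1. Hold NHS:EDC at 0.1.
2. Use 22, 37, 53, 77 and 100 mM EDC, expecting about 145, 490, 825, 1,160 and 1,490 Pa. The middle three are interpolated.
3. Mix on ice at constant salt, without neutralizing buffer, and set overnight at 25 °C.
4. Before writing the answer sheet, calibrate your lot by rheometry at 22, 50 and 100 mM.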